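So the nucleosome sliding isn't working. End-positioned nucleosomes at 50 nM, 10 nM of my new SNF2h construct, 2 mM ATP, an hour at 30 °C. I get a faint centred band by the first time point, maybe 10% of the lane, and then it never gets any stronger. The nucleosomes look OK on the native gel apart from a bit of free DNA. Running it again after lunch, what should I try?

Try more enzyme first. SNF2h slides most efficiently as a dimer, so 10 nM covers about 5 nM nucleosome, which matches your 10%. That could be coincidence, but it suggests one round of sliding before the enzyme gets stuck or dies.

These are the causes I'd consider, in order:

1. The enzyme isn't recycling, or only a fraction is active. Free DNA makes this worse by soaking it up. Titrate 50, 150 and 500 nM against the same 50 nM nucleosomes. With excess active SNF2h, most should move within minutes.
2. The construct is dying at 30 °C. Thaw a fresh aliquot, spin it, and dilute just before use into buffer with 0.1 mg/mL BSA, 0.02% NP-40 and 10% glycerol. Try 25 °C too.
3. Magnesium or ATP is limiting. Use fresh, neutralised ATP with 5 mM magnesium chloride, and keep KCl near 70 mM, counting what comes in with the enzyme. SNF2h at 10 nM won't exhaust 2 mM ATP, but a contaminating ATPase could, so add a regenerating system if you have one.
4. Most of the nucleosomes can't be centred. Hexasomes or damaged histones can pass a quick look on a gel, so try another batch if excess enzyme stalls at the same level.

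Alongside the titration, repeat the original reaction for 15 minutes, then split it and add another 10 nM enzyme, fresh Mg-ATP or buffer. Another step up with enzyme points to the first two causes, and rescue by Mg-ATP points to the third. If neither helps, suspect the nucleosomes.

Sample at 0, 1, 5, 15 and 60 minutes, quenching with excess ADP and about 0.5 mg/mL plasmid so bound enzyme doesn't smear the bands. Include a no-ATP lane, because that 10% may have been centred since assembly. If you can borrow known-good SNF2h, run that too. If it works and yours doesn't, check your construct's boundaries and tag, and look for aggregation by gel filtration.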